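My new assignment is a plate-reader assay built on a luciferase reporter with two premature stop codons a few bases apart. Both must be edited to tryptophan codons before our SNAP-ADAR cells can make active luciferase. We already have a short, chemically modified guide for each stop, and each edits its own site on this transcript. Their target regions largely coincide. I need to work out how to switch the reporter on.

Light comes from transcripts that have collected both edits, and those edits need not happen simultaneously. Each guide apparently edits and then lets go, leaving room for the other. I will therefore transfect both in one mix at their validated doses, since staggering or a dual-site design is probably wasted effort. The supporting evidence is slim, and light cannot report either edit alone, so I will also sequence both sites. Only if a guide edits worse beside its neighbor than beside an equally dosed, distant, enzyme-recruiting guide will I change strategy.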